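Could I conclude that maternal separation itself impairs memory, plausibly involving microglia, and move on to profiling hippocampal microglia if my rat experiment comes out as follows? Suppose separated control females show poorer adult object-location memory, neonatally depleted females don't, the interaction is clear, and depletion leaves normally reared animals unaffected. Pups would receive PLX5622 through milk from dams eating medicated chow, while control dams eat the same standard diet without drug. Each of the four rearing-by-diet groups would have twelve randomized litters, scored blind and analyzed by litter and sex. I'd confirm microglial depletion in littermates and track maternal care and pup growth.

A deficit in separated females on control chow could in principle come from a few unusual litters, biased scoring or a dietary difference. Twelve randomized litters per group, analysis by litter and blind scoring address the first two. Both rearing groups eat the same standard diet, which is also the base for the medicated chow, so diet does not travel with separation. Separation might alter nursing or the dam's behavior on reunion, but those are part of what the procedure does, and your growth and care records would show whether gross undernutrition or neglect had accompanied it.

The rescue has more possible explanations. The dam receives PLX5622 too, so the drug could protect pups by changing her behavior, which you are already tracking. It could improve memory generally, or reduce performance so far that no further deficit is visible, but unaffected normally reared animals and a clear interaction argue against both. Separated pups might drink less milk and receive less drug, yet that would tend to weaken protection. Had the deficit persisted, poor delivery through milk would have been the obvious alternative to a real lack of microglial involvement, and the littermate measurements would reveal it.

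What remains is that CSF1R inhibition also affects some peripheral and brain-border macrophages, and that depletion extends beyond the hippocampus. Microglia also repopulate after withdrawal, so protection could reflect either their absence during separation or the properties of their replacements. These possibilities would matter if you claimed that hippocampal microglia were the proven mediator. They are compatible with saying that microglia are plausibly involved, and the dependence of object-location memory on the hippocampus makes it the sensible place to look next.

With that outcome, depletion confirmed and no drug-related change in care or growth that accounts for the rescue, you could conclude that your separation procedure impairs adult object-location memory in females, plausibly through a process involving microglia. Run the experiment as designed and, on that result, move on to the profiling.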